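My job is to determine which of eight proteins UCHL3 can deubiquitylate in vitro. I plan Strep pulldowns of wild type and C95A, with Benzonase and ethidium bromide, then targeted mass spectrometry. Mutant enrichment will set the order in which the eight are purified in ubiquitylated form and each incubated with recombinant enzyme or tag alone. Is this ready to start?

DNA bridging is the familiar objection, but the nuclease and ethidium bromide address it. More interesting is my reliance on one expected trait, which can cost real cases that lack it. Cells engineered to express the clock repressor CRY1 can work despite having less total CRY1, so screening for more discards good clones.

Likewise, C95A can lose a substrate that wild type binds, probably through plugging by free ubiquitin. That is why an open search must keep wild-type-only binders found against a tag control.

But losing a candidate requires that the score eliminate it before an independent test, and mine eliminates nothing. All eight reach the enzyme assay, so a substrate that avoids C95A merely comes later. I will start as written, work down the ranking, and call each protein from its ubiquitin blot.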